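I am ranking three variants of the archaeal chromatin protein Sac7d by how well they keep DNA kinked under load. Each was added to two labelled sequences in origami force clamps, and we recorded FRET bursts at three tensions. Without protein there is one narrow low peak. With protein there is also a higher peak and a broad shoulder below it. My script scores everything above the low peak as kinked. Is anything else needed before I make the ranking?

A ranking made now could flatter your weakest variant and make all three look too resistant to load. Protein and origami together can generate intermediate FRET events that do not report bending. If these form a share m of events, your script raises the true kinked fraction f by m(1 − f). For illustration, a share of 0.10 turns 10% into 19%, but 80% into only 82%.

Start with the experiment that matters most, which is taking away the carrier. Record both labelled sequences as free duplexes, alone and with each variant, keeping the buffer, concentrations and burst filters unchanged. This shows where straight and kinked DNA really lie. Also record clamps with the spring strand cut, with and without protein, to see the carrier without load.

Next, follow the shoulder through the series. It qualifies as background if it is missing from the duplexes but remains on origami across variants, sequences and tensions, including the cut clamps. That assignment is an inference from controls, since the cause of such background is unknown.

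If it qualifies, use one Gaussian for samples without protein and three for those with it, holding the shoulder's area constant. Take that area from normalised histograms whose outer peaks are well resolved. Letting it float can steal real signal, and dropping it can distort its neighbours. Rank the variants by f = A_kinked/(A_kinked + A_straight).

Then inspect the residuals in every condition, repeat the ranking over a plausible range of fixed areas, and report the background with its controls. A truly kinked complex can itself lie at middle FRET, so keep any peak the duplex supports and acknowledge that overlap makes its area less certain.

If the shoulder occurs on duplexes too, or varies systematically with tension or protein, leave it unconstrained. Consider dye effects, a true intermediate, or switching on the timescale of a burst or faster.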